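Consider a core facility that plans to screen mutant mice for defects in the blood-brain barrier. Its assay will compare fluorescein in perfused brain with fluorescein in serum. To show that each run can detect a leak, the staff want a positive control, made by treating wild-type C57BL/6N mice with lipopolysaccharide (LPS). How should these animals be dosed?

A larger dose does not necessarily make a better control. One evening injection may yield scant leak at 3 mg/kg yet kill at 5 mg/kg. In the related C57BL/6J substrain, young males given 2 mg/kg intraperitoneally on two consecutive evenings develop leak, and deaths appear uncommon. Because laboratories obtain differing results, pilot both schedules with matched vehicle controls and approved humane endpoints, assessing survival and uptake 24 hours after the last dose. Retain one injection if it gives clear, survivable leak. Where only two do, make them the positive control.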